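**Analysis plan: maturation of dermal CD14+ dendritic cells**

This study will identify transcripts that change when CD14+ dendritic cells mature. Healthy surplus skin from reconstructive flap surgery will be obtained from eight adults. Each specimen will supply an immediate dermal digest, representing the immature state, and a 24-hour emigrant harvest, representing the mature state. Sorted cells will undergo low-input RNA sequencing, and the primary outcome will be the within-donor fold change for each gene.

A quick contrast of total CD14+ cells would mislabel differences between subsets as maturation. Non-autofluorescent CD14+ digest cells comprise tissue-retained CD1c− macrophages and migratory CD1c+ dendritic-like cells, while emigrants are almost entirely the latter. Macrophage transcripts would falsely decline. Stable dendritic-specific transcripts would be inflated about 1/(1−f)-fold, where f is the macrophage share of digest RNA.

**Primary population.** The contrast will be restricted to CD14+CD1c+ cells in both conditions.

**Isolation.** A pilot will establish yields of this scarce subset and confirm that the type IV collagenase preserves its markers. Sequential gates will retain live singlets that are CD45+HLA-DR+CD3−CD19−, remove autofluorescent macrophages and XCR1+ cDC1, and separate double positives from CD14−CD1c+ cDC2. Preparation-specific fluorescence-minus-one controls will define positivity, with dim events included to allow for slight CD1c loss in culture. CD14+CD1c− digest cells will be sequenced as a macrophage reference.

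**Assumption checks.** Support for retention and CD1c stability is limited, and findings vary between laboratories. Residual dermis will therefore be digested to verify that CD1c− cells persist there while being scarce in the medium. Each fresh subset will also be cultured for 24 hours to test for CD1c acquisition. If either check fails, the populations will not be assumed to match.

**Phenotype.** Fresh targets should show high CLEC5A, no surface DC-SIGN and lower Siglec-1 than macrophages. CD80 and CD86 will document maturation, and surface CD83 will not be required. None of these markers will define a gate.

**Statistics.** Counts will be modeled by donor and preparation at a 5% false discovery rate. Declining genes that match the macrophage reference will prompt a review of sort purity.

**Interpretation.** Digestion may induce maturation transcripts and reduce the contrast. Other effects of culture remain confounded with maturation, and conclusions will not extend to inflamed skin.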